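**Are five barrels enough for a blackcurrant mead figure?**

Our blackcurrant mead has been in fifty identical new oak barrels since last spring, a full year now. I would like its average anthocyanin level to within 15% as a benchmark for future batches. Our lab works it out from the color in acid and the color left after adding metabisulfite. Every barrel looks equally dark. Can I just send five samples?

Possibly, but compare assays first. When much of the pigment has polymerized, subtracting sulfite-resistant color magnifies small differences. Equally dark barrels can have an anthocyanin coefficient of variation (CV) of 30–50%, which can mean sampling dozens.

Have the same barrel samples also tested by pH differential or HPLC. For unexplained reasons, these can give 3–10%, making five enough. The evidence is slim and concerns grape wine, so calculate your mead's CV for each assay. Then choose the smallest n for which t × CV/√n is at most 15, using 95% t with n − 1 degrees of freedom.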